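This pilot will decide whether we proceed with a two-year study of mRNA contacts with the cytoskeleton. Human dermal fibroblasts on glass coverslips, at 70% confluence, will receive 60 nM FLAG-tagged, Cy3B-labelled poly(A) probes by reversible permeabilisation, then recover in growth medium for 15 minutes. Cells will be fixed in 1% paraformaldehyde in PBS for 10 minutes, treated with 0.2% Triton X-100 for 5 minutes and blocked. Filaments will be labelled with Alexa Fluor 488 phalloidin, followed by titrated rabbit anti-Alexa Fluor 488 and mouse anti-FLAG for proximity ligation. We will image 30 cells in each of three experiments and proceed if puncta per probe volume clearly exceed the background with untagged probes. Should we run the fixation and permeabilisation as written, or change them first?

Your puncta will form wherever an anti-FLAG antibody and an anti-Alexa Fluor 488 antibody sit within a few tens of nanometres, so I would start with whether this preparation could lose either partner. One percent paraformaldehyde is light, and fixation in PBS can preserve microtubules poorly. But your filament label is phalloidin, so you are measuring only F-actin, which generally survives brief formaldehyde fixation followed by Triton. Methanol would compromise phalloidin binding, and glutaraldehyde could add autofluorescence and restrict access for the antibodies and enzymes.

Could Triton wash out the mRNA? Some soluble material may go, but you fix first, and the filament-associated fraction is the one most likely to stay. Such loss could raise puncta per probe volume, so I would not read that value as the fraction bound in living cells, but it need not spoil a feasibility decision. Extracting before fixation would bias it further, while stronger crosslinking could trap more bystanders.

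What else would make a punctum, then? Nonspecific antibody binding and ligation are covered by your untagged probes, and you have titrated the antibodies. That leaves tagged probe that never found an mRNA and was fixed beside actin. Untagged probe in the same place would be silent, so your background cannot reveal it. I don't know that this will contribute much, but actin is abundant, fixation can retain a peptide-tagged probe, and two years depend on the comparison. Changing the fixative would not distinguish it from a real signal.

So run the fixation and permeabilisation as written, which I am fairly confident suit this actin assay. Include coverslips given a FLAG-tagged, Cy3B-labelled non-targeting probe at the same 60 nM, and proceed only if your poly(A) signal clearly exceeds that too.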